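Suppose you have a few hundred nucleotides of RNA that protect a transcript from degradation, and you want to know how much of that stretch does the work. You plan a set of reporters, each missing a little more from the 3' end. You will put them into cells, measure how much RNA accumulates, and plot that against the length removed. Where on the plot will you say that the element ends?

Each point on that plot comes from a molecule changed in several ways. You have removed sequence, made a new junction, and pulled downstream RNA closer. A low point cannot tell you which change mattered. A high point tells you something firm: the missing RNA is unnecessary at this site.

Most of us would see three low points and stop. But there is a retroviral stability element whose curve, in chicken cells, falls, stays down for several cuts, and climbs back once a flanking hairpin is completely removed. Stop early and you overestimate its length by about 150 nucleotides. Nobody can promise that your element will rebound, so you look.

Make two or three further cuts, one taking away the whole adjacent predicted structure. Test replicates against full-length and empty controls. If nothing recovers, hold the last active boundary and try scrambled RNA of matching length. If something does, move inward.

Remember also that this retroviral core fails at an upstream site where the whole element works. So mark your boundary at the shortest active construct, and take the flanks along whenever you move it.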